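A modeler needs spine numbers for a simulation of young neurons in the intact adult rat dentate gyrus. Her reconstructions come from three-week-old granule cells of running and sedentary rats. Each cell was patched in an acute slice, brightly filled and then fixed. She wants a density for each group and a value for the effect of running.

Let D be density after perfusion. Slicing, filling and fixation yield F = kD. Bright labeling and spine growth in sliced CA1 suggest k ≥ 1, but young granule cells may retract spines, and dye cannot reveal absent ones.

If both groups share k, as seems roughly true, then F(running)/F(sedentary) = D(running)/D(sedentary). She can therefore use the ratio directly, whereas absolute densities require D = F/k.

A tentative mouse value is k ≈ 0.56, a 45% shortfall. For rats, she should measure k as filled over perfused density, matching cell age and layer.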